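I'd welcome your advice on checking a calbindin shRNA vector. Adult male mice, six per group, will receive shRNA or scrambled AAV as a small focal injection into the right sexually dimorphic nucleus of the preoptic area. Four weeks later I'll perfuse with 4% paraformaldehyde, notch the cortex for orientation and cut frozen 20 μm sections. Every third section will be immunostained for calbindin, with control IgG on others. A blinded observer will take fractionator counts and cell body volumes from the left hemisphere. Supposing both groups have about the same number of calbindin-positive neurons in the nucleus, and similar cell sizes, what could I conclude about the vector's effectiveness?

Let's draw the brain with the third ventricle in the middle and one nucleus on each side. We put the needle into the right nucleus, and we put our counting frames over the left. The shRNA acts inside transduced cells, so we have to ask how much vector reaches the neurons we count.

The nuclei are close to the midline, so some spread is possible, and certain serotypes travel along axons. But to lower the count clearly, the vector would have to silence calbindin in a substantial fraction of the opposite nucleus. After a small focal injection, with the ventricle in between, that is unlikely. We would expect the left sides of both groups to look alike whether the vector works perfectly or does nothing.

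Could natural asymmetry make the left side unrepresentative? Any such difference is probably modest, and it would apply to both groups when we compare the same side. It does not affect our interpretation nearly as much as the absence of vector there.

Even on the injected side, we should remember that a neuron with half its calbindin may still score as positive, and its size need not change. Counts alone could therefore miss a useful partial knockdown.

So we could conclude essentially nothing about effectiveness from this result, because we measured the uninjected nucleus. We should use the cortical notch to identify the right side and compare it between shRNA and scrambled groups, keeping the left as a within-animal reference. If the stained sections contain both hemispheres, we need no new mice. We should confirm placement with the vector's reporter, if it has one, or the needle track, and measure calbindin staining intensity as well as counts. A Nissl or NeuN stain on spare sections would then distinguish reduced expression from loss of neurons.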